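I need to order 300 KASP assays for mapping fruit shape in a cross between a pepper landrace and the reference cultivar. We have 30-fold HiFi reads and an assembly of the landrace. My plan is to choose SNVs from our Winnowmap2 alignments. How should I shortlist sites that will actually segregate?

Most people would pick deep, confidently mapped sites. However, reads from landrace-only sequence can pile confidently onto related repeats, inventing SNVs even in trusted regions and costing more accuracy than polyploidy does.

Realign with minimap2. Despite their parity in humans, expect lower F1 from Winnowmap2 here. Evidence is sparse, so score both against assembly-derived variants.

Before ordering, simulate 10-fold and 30-fold reads from your assembly. Call variants with and without restricting to reads originating mostly in one-to-one regions. If restriction restores precision, avoid the SNV clusters it eliminates.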